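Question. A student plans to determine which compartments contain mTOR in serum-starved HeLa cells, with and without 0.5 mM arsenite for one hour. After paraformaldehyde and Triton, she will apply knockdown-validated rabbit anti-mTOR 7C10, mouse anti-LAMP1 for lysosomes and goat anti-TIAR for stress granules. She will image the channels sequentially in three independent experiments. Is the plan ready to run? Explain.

Model answer. Nonspecific staining is the usual concern, but the knockdown addresses it. Completeness is a separate matter, because one detector must here find its target in every environment. A molecule that changes partners can lose the property by which it is detected. Thus a calcium indicator in red cells has a form, probably protein-bound, whose magnetic resonance peak disappears at room temperature, making calcium uptake seem smaller.

The uncounted form in this plan is granule mTOR. After arsenite, 7C10 stains the lysosomal pool but fails to show that one, conceivably because its binding site is obscured. She would wrongly report mTOR on lysosomes only, and knockdown cannot expose a signal that was never there.

The plan therefore needs a granule-detecting antibody, such as Santa Cruz sc-1549-R. As this is also rabbit, she should duplicate every coverslip, giving one 7C10 and the other sc-1549-R, with both markers on each. The new antibody needs its own knockdown control. She should then read lysosomal enrichment from the first and granule enrichment from the second, each relative to local cytoplasm.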